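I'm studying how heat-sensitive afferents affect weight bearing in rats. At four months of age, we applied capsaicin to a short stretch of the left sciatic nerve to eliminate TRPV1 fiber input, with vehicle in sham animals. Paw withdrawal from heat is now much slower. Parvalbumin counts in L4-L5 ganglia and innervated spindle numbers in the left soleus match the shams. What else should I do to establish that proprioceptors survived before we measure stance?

Counting lumbar neurons and leg spindles is the standard check, and its weakness is that it overlooks back proprioceptors. That matters when Trpv1-Cre targets them through their embryonic expression. Your treatment, however, was applied to an adult sciatic nerve. It involves no lineage marking, and back muscle afferents do not travel in that nerve.

You have therefore sampled the very population that was exposed. Confirm that the ganglion counts come from the treated side, report absolute numbers for each rat alongside the shams, and move on to measuring stance.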